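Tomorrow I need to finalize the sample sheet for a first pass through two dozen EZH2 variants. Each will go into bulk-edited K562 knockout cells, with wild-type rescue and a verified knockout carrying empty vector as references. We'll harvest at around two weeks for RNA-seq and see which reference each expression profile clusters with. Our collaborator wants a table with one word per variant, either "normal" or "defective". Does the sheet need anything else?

EZH2, bulk K562 and an empty-vector reference together remind me of the problem of the two zeros. When the readout is H3K27me3 CUT&Tag, empty vector keeps more signal than a catalytically dead rescue. A percentage scale built on it can make weak variants look inactive and push inactive ones negative. For that job I would run both baselines and take the dead rescue as zero if empty vector came out higher.

This job is a two-way call by RNA-seq. In K562, the unrescued knockout groups with the dead rescue by that readout, so either marks the defective side well enough. A variant that fails to restore the expression profile would get the same word whichever one I used. Nobody is asking how much activity remains, and another arm would cost libraries without changing the table.

The sheet can stay as it is. I'll do the usual checks on knockout and construct expression, cluster the variants with wild type and empty vector, and send the normal-or-defective calls.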